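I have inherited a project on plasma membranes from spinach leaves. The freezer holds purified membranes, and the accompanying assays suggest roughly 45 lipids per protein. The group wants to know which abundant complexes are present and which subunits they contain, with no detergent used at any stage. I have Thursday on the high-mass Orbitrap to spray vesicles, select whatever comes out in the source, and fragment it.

I should spray these in 5% (v/v) glycerol and 500 mM ammonium acetate, at around 300 μg/mL protein. My reflex would be to dialyze glycerol away and reach for 3-nitrobenzyl alcohol. But that habit comes from artificial bilayers with as many as 1,000 lipids per protein. At 45, a gentle supercharger ought to do. I also need these crowded vesicles to stay dispersed through some 2,000 microscans per precursor, so glycerol's stabilizing effect matters as much as its charging.

I will make 100–200 nm vesicles by nitrogen cavitation, wash them on a 100 kDa filter, and then set the final composition. My emitters must all match, at 4–5 μm, because droplet size affects supercharging.

I am borrowing from bacterial work, and the lipid argument is still unproven. Thursday therefore starts with paired samples, one lacking glycerol, both at −160 V desolvation, 300 °C and 5 V collision voltage. If glycerol gives more resolved complexes and a lasting signal, I will move on to combined electron-capture and collisional fragmentation.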